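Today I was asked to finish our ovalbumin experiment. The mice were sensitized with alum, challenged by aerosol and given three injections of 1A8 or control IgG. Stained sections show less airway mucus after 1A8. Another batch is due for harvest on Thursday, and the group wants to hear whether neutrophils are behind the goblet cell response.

I should count eosinophils on Thursday before attributing anything to neutrophils. This model fills the lung with them, and a sizable share could carry enough Ly6G for 1A8 to remove them. That has been examined in few settings, so I'll stain our inflamed controls alongside a fluorescence-minus-one sample.

My gates can't depend on Ly6G: treatment masks it, and selecting negative cells would discard the very eosinophils I'm worried about. I'll select granular, Siglec-F-positive, CD11b-positive, CD11c-low cells and inspect cytospins. Using cells per lung, I'll work out percent loss as 100 × (1 − treated count / isotype count), then do likewise for neutrophils and CD4 T cells.

Fewer eosinophils could mean direct depletion or weaker recruitment without neutrophils, and counts won't distinguish those. Either way, I'd request anti-CCR3 and isotype groups, making sure neutrophils remain and eosinophil removal is no less complete than with 1A8. If mucus persists, neutrophils probably contribute. If it declines too, I'd need 1A8 in eosinophil-deficient mice to look for a separate role. Meanwhile, I'll tell the group only that anti-Ly6G lowered mucus.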